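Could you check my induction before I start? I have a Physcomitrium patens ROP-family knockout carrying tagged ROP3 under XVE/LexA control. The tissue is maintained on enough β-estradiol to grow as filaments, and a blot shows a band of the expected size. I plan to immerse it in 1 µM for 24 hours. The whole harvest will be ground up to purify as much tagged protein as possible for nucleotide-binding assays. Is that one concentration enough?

Yes, go ahead. Closely spaced doses below 1 nM matter when you are asking how much activity each developmental process needs, because widely spaced ones can jump over the intermediate states. Your tissue is simply a source of protein, so you have no thresholds to resolve, and 1 µM is a standard choice for maximal induction. Grow up the filaments on their maintenance medium, immerse them for 24 hours as planned, and harvest. Save samples from before and after induction for a blot, then proceed with the purification.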